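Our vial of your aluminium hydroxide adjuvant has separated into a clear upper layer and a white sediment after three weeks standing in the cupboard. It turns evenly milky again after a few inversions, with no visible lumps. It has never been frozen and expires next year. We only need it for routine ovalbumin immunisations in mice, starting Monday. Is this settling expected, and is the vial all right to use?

Yes, that settling is expected, and the vial is fine to use. Aluminium hydroxide adjuvant is a suspension, so the particles sink on standing. An evenly milky appearance after mixing is exactly what you want.

For Monday:

1. Mix the vial thoroughly just before withdrawing what you need, using sterile technique.
2. Combine it with ovalbumin in saline. A common dose is 10 to 100 µg of ovalbumin with 1 to 2 mg of aluminium hydroxide per mouse. Check whether the label gives aluminium or aluminium hydroxide, as these differ about threefold.
3. Mix gently for about 30 minutes at room temperature to allow adsorption. Saline is preferable to PBS because phosphate competes with ovalbumin for binding.
4. Inject according to your approved protocol, typically 100 to 200 µl intraperitoneally. Invert the syringe just before each injection, since the suspension settles there too.

Keep the remainder at the labelled temperature and continue to protect it from freezing.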